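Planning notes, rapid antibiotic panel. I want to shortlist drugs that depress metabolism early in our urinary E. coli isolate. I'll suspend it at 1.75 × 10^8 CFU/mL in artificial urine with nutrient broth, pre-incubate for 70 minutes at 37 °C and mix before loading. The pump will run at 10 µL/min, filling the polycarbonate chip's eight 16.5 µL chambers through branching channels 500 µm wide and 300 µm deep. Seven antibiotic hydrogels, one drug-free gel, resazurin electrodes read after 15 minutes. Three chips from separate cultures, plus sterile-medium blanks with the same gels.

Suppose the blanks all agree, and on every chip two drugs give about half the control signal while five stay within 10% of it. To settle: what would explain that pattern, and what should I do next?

My first question is whether two chambers could simply have received half as many bacteria. Each should hold about 2.9 million CFU, so chance variation is negligible. The 132 µL of chamber volume fills in roughly 13 minutes, and cells spend only a fraction of that in the channels. E. coli settles at roughly 0.1 µm per second or less, and micron-sized cells in slow flow through channels this large should follow the liquid at each branch. Unequal flow would change filling time, but hardly the concentration. A twofold deficit would need heavy clumping or a bubble, and neither is likely to strike the same two drugs on three chips loaded with mixed suspensions.

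Could the drugs or gels instead be altering resazurin or the electrodes directly? That would have to remove half the signal, and my matching blanks with the same gels argue against it, provided I am comparing the bacterial signal after blank subtraction.

The short exposure matters more for the five quiet drugs. Fifteen minutes is less than a typical doubling time, and includes release from the gel. An effective antibiotic, particularly one acting on cell wall or DNA synthesis, can leave resazurin reduction almost intact that early. This limits what I can say about susceptibility, but suits my aim of finding early metabolic effects.

So my reading is that the two drugs really do depress this isolate's reducing activity early, while the other five have little effect at these delivered doses and this time. I'll shortlist the two and run concentration series and time courses, moving the gels between positions as I do so. Alongside that I'll use broth microdilution and viable counts to see whether the depression corresponds to growth inhibition or killing. I won't label the other five as ineffective on this readout.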